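For greasy or soap-like materials, a bigger dose sometimes produces a smaller response. Clustering may explain some cases, while others remain unexplained.

A hydrophobic peptide placed in a well cut into agar can clear the surrounding bacteria at a modest dose, yet leave the lawn intact at a large one. The reason is unknown, since limited solubility alone would give a plateau.

Soap-like molecules that bind bacterial lipids can be detected as they displace a fluorescent probe. Beyond a peak, extra compound lowers the signal, probably by forming mixed clusters that dim the probe. Either assay understates activity if run only at high doses.

**Exercise**

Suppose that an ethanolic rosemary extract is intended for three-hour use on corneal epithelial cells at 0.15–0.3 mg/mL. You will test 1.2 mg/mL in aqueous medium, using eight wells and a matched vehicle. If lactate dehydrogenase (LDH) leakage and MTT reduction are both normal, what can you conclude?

**Solution**

Hydrophobic material is again being sampled only where its response might already have turned downward. Normal LDH could be the counterpart of the intact lawn or dimmed probe, making the claimed safety margin false.

You can conclude only that no damage was detected at 1.2 mg/mL. On intestinal monolayers, an ethanolic extract can cause marked leakage four to eight times below a harmless-looking dose, possibly because that dose precipitates, and short-term MTT can miss it. To learn whether rosemary does so here, measure LDH across seven twofold doses from 1.2 mg/mL down, at constant ethanol, with vehicle and full-lysis controls. Check precipitation by comparing cell-free absorbance before and after slow centrifugation. Accept only tested doses below the lowest that exceeds 10% release.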